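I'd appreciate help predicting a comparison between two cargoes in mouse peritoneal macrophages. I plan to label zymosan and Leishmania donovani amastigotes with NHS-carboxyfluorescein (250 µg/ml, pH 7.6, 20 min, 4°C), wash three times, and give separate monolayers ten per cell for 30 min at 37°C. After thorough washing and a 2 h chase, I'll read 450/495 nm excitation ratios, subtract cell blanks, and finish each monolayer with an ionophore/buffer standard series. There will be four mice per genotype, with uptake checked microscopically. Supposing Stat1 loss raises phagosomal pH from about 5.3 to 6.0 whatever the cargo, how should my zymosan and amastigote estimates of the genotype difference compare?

Let's start with the dye's working range. With a pK near 6.4, roughly 7% is in the bright dianion form at pH 5.3 and 28% at 6.0. We are on the lower part of the curve, but that fourfold change is readily measurable.

Could attachment shift the pK differently on zymosan and amastigotes? A few tenths of a unit is plausible, and would matter if we calibrated against free dye. But we calibrate each monolayer with its own cargo in place, so the shift appears in both the standards and the measurement and largely cancels.

Next we ask whether the dye reports the amastigote's near-neutral cytoplasm. We are applying roughly 0.5 mM of a charged, reactive ester for only 20 minutes in the cold. Unlike the permeant diacetate, it should label mainly the surface. A substantial share would have to enter the cytoplasm to flatten the difference, which these conditions make unlikely.

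Finally, we compare clocks. Acidification takes roughly 15 to 30 minutes, against a chase of 120, so both cargoes should have settled. Amastigotes tolerate these compartments, and even losing half the label would mainly cost brightness, since we read a ratio.

We should therefore get about the same genotype difference from both cargoes, roughly 0.7 units, from pH 5.3 to 6.0. The 450/495 ratio will be lower in Stat1-deficient cells for both. Raw ratios and brightness may differ between cargoes, but the calibrated differences should agree within experimental error.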